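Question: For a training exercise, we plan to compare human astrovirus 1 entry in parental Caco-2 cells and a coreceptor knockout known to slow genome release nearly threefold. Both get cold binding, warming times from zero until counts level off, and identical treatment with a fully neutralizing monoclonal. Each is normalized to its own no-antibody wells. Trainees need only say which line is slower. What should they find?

Best answer: You're timing a process by interrupting it, and the means of interruption can add to the apparent duration. With this virus, half-escape from a monoclonal takes about an hour, and from serum about two, although genome release, physically the later event, is half done in roughly 45 minutes.

That misleads people who read escape as true uptake time, or who pick one warming interval from another assay. Your trainees are only ranking two complete curves, stopped identically, for a delay already established without antibody. Both half-times may be inflated, but this knockout slows monoclonal escape by about the same factor as genome release.

Expect the knockout to be slower, reaching half-escape two to three times later, and run the exercise as written.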